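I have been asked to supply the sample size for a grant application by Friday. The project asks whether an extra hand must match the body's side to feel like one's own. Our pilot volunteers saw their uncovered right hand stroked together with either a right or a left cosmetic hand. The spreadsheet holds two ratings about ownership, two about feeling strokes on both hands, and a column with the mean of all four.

First I must rebuild the outcome from the two ownership ratings only. With the real hand uncovered, a left hand can lose ownership while the doubled stroking sensation stays strong. The four-item mean therefore dilutes the effect we want. A sample with about 80% power for ownership could have only about half that for the mean.

I will take each volunteer's right-minus-left ownership difference and calculate dz as the mean difference divided by the standard deviation of the differences. For a two-sided paired test at 0.05 with 80% power, n is approximately (2.8/dz)² + 2. A dz near 0.6 would mean about 25 people. Pilot estimates are noisy, so I will cost smaller effects too. If we confirm ownership through skin conductance responses to a threat, I should budget for roughly 50.

The application will name ownership as primary, include a side-neutral ownership statement, and keep doubled touch secondary. There is only limited evidence that touch ignores side, so I will also check its difference and confidence interval in our pilot.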